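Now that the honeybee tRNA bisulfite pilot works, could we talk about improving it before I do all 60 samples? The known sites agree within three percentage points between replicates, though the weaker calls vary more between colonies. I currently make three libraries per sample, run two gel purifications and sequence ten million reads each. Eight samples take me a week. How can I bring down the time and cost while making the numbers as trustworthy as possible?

I'd make one bisulfite library per sample and drop one gel. Your replicates agree well, so extra colonies will help more than extra libraries. Keep untreated and AlkB-only controls for a few samples per group.

- Replace the first gel with a small RNA column cleanup, keeping the final gel to remove adapter dimers. Compare on two pilot samples first.
- Downsample the pilot to one, two and five million reads. Choose the lowest depth giving about 1,000 reads per site of interest.
- Process batches of 20 to 24 with groups randomised, an unmethylated spike-in and a shared reference RNA. Pool indexed libraries before the gel.
- Check weak calls in your pilot. Tracking with neighbouring unconverted Cs suggests incomplete conversion. Agreement within colonies suggests biology, but check clusters mixing C and T genes, especially at position 20. TGIRT can reproducibly read a modified U there (probably acp3U) as C even after AlkB, so trust only reads assigned to C genes by other positions.

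Before scaling up, add UMIs if your protocol allows, so PCR duplicates can't inflate your confidence.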